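# Hyaluronidase increases lentiviral transduction of established neurons

When transducing neurons, people usually add lentivirus soon after plating or give older cultures more vector. You might expect a matrix-digesting enzyme to harm the cells, but hyaluronidase added with the vector increases the fraction of neurons transduced, at doses that alone cause no detectable extra death in culture.

The likely reason is that the hyaluronan-rich matrix around maturing neurons blocks access to their surface. In unquantified images, the enzyme removes local matrix staining in cortex. Its benefit extends beyond viruses: 10 U/mL added an hour before lipofection gives roughly ten times as many transfected cells.

For established cultures, add bovine testicular hyaluronidase (Type I-S) at 10–30 U/mL with the vector. Keep to this preparation, which works whatever the mechanism. At 12 days in vitro and a multiplicity of infection of 30, expect 30 U/mL to add about 20 percentage points of neuronal transduction. Do not go higher, because 100 U/mL kills cells in younger cultures and 300 U/mL kills most cells. Whether the working doses preserve morphology and physiology isn't established.

Start by preparing the enzyme fresh and leaving it on for at least two days. This routine works, although shorter exposure might do as well. It is working if more neurons express your reporter after a week than with vector alone.

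For cortical injections, co-inject 4 U with the vector in a total of 2 µL. Transduction near the injection site rises from about a third of neurons to about half, without enlarging the transduced volume. After one day, neuronal degeneration resembles that after PBS injection, but this rests on unquantified images, and longer-term safety isn't established. Stay at 4 U, because 20 U adds little and 40 U causes visible degeneration.

With VSV-G lentivectors, more cells are transduced in rat mixed cortical cultures at 5–12 days in vitro, though the gain appears to shrink with age. For neurons specifically, it holds at 12 days and in adult rat motor cortex. Benefit and safety aren't established for older cultures, other species or other brain regions. Transducing at plating is still right when early expression won't disturb your experiment.

If you need to transduce later, compare sister wells given your usual vector dose with 0, 10 and 30 U/mL. Score death on day 3, then neuron survival, the reporter-positive fraction of neurons and your own experimental readout on day 7. Use the lowest dose that gives a useful gain, and omit the enzyme if it gives none, costs neurons or shifts your readout.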